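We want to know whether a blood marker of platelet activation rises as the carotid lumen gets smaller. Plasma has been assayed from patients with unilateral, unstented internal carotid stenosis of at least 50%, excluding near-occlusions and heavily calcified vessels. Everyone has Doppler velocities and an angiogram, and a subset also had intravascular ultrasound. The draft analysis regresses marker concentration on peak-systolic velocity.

Begin with how the velocity arises. Mean jet speed equals flow divided by area, which suggests a term in 1/A. Viscous resistance predicts that lengthening the stenosis should reduce flow. In patients, however, velocity rises with length from around 7 mm, for reasons still unproven. A marker reflecting plaque length could therefore appear to reflect tightness.

A simple empirical form capturing both dependencies is PSV = b × L/A + c. Subtracting c and rearranging gives A = b × L/(PSV − c). Starting values are b = 0.31 and c = 2.02, with PSV in m/s, L in mm and A in mm². The denominator shows why velocities near or below 2.02 are unusable.

Measure L across the whole narrowing in its longest diastolic angiographic view, flagging anything under 7 mm. Calculate A, discard values exceeding the normal distal lumen, and regress the marker on area with length as a covariate.

Inversion magnifies noise, and the relationship has not held everywhere. Refit it in your intravascular subset, confirming in held-out patients that it beats velocity alone and leaves errors unrelated to length.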